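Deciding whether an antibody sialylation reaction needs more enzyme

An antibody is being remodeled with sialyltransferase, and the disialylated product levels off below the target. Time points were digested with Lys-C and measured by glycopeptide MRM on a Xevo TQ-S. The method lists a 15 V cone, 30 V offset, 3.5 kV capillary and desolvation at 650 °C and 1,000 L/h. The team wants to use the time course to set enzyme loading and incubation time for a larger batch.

The cone and offset are gentle, but the drying conditions are harsh. Heat, gas flow and, less strongly, capillary voltage can remove sialic acid in this source, making a finished reaction look incomplete. More enzyme would not fix that.

1. Look in the monosialylated channel at the disialylated product's retention time, with the true intermediate chromatographically separated. Call that area D and the product's area P, and compute F = D/(D + P).

2. Run a factorial experiment on all three spray settings, repeating a center point near 400 °C, 400 L/h and 3 kV. Model F and product signal, and adopt conditions that minimize F while allowing reliable integration.

3. Test cone and offset too, setting them for sensitivity if F stays level.

4. Calibrate glycoform responses against released-glycan HILIC fluorescence, and verify them on other time points.

5. Reinject the time course, and base enzyme loading and duration on the corrected curve.

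Support for this behavior is limited to one instrument model and backbone, so measure the loss before blaming it for the whole shortfall.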